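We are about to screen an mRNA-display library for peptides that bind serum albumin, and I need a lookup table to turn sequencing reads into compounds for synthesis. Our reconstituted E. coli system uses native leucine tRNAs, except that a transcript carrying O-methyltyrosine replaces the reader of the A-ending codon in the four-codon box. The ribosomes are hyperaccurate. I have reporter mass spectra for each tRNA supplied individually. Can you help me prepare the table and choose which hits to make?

Secure the code before screening, or you may synthesize compounds that differ from the ones that bound. Your spectra lack competitors. In the full mixture, a native tRNA can put leucine at the O-methyltyrosine codon, because hyperaccurate ribosomes still accept anticodon C against third-position A, although they refuse G.

First, rebuild the competing leucine set entirely from transcripts so that its members are closer in strength. Retain your ribosomes.

Next, tag each tRNA with a different leucine isotopologue, confirming equal charged levels through derivatization, nuclease P1 digestion and mass analysis. Translate single-codon reporters with the whole pool (about 5 µM each, 37 °C, 30 minutes), excluding free leucine and its synthetase. After subtracting natural isotope overlap within four daltons, express each peak as a fraction of the competitors' total.

Build the table from the dominant readers. Validate it by product mass on a mixed-codon template with O-methyltyrosine, which may shift the balance. Begin at 10–15 µM per tRNA and take weak readers toward 30 µM. Where a hit contains a codon that remains ambiguous, synthesize both variants.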